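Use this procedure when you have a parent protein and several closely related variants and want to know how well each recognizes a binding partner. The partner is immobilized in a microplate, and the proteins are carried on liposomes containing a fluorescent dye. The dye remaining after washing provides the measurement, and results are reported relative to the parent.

Attach every protein through one defined site. A shared EDC/sulfo-NHS protocol can abolish the signal of an active variant even when all lysines match, probably by changing the amount coupled and its orientation.

1. Place the same Avi-tag on the parent and each variant, at a terminus away from the binding face. This is the decisive step, because it makes attachment uniform. A terminal cysteine with maleimide-biotin is an alternative, but expect less signal, particularly with long PEG spacers.
2. Treat 100 µM protein with BirA, 150 µM biotin, 10 mM ATP and 10 mM magnesium acetate for two hours at 30 °C. Remove all free biotin, or it will occupy the liposomes' binding sites.
3. Boil and cool a sample, add threefold excess neutravidin, and run SDS-PAGE. Look for a nearly complete shift, since unlabeled protein will not load.
4. Couple neutravidin or streptavidin to one liposome batch, purify it, and preincubate a portion with each protein. This excludes batch differences.
5. Titrate, starting near 1–4 nM protein with 1 µM total lipid. Too much can depress the signal, so use equal molar loadings that do not pass the peak.
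6. Include blocker-only wells for every variant, because nonspecific binding can differ too.
7. Investigate lost signals before blaming affinity or folding. Compare size and zeta potential before and after coupling, measure bound protein, and test polyclonal antibody capture. Weak capture suggests poor loading, while capture without partner binding leaves misorientation and real loss both possible.
8. If retagging is impossible, try two to five equivalents of NHS-biotin, avoiding large excesses that can destroy binding. This remains random and gives weak signals, so confirm differences by SPR or BLI with uncoupled protein. Until then, record a negative only as a conjugate without detectable binding.

Support for this precaution is limited to one protein family, and the mechanism is inferred. Direct coupling is still acceptable for a single validated protein. Even oriented liposomes measure avidity rather than affinity.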